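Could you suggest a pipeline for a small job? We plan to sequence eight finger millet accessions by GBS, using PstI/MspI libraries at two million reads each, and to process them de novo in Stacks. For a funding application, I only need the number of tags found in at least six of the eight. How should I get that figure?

The usual route is to build loci in each sample with ustacks and merge them with cstacks, and its flaw is that cstacks silently misses shared tags in some plant datasets. That happens in certain finger millet PstI/NdeI libraries from roughly a million reads per sample, and it can happen with PstI/MspI in a diverse panel of several species. The remedy there is to pool the sample-labelled consensus sequences and merge them with ustacks -m 1.

Your samples, however, are all finger millet, cut with PstI/MspI and sequenced to two million reads. That combination shows no shortfall up to three million, so another merging method should give you much the same figure.

Demultiplex the reads, trim them to one length, and run ustacks on each accession. Build the catalog with cstacks, where one mismatch is a reasonable start for an inbreeder, and match the samples back with sstacks. Count the catalog tags present in six or more accessions, and put that number in your application along with the settings.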